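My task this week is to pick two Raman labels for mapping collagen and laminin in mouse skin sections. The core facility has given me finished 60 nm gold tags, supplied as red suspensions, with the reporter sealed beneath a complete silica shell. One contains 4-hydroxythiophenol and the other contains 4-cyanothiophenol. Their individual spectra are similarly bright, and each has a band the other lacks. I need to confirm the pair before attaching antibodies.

Ordinarily I would choose by band separation, which overlooks whether the gold survives coating. That matters with bare citrate colloid, where thiols displace the stabilizing citrate and an electron donor such as hydroxy leaves too little charge to prevent aggregation.

My tags are already sealed in silica and dispersed. The coating step is behind them, and the surface facing the water is the shell, so hydroxy's negative Hammett constant is no reason to reject it. Both spectra are bright and distinguishable. I will use this pair and attach the antibodies as usual.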